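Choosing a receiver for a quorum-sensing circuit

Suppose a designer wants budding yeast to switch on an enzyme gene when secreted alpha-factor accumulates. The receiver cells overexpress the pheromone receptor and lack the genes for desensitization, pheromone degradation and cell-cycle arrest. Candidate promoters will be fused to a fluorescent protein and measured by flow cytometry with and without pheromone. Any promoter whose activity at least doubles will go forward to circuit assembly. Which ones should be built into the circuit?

An unregulated promoter could pass this test. In such receivers, pheromone raises reporter per cell as much as three- to fourfold even from constitutive promoters, and the best bet is that changing cell size and shape are responsible. Measure a matched constitutive reporter beside the candidates, subtracting autofluorescence for each treatment. If it brightens, a sensible first try is to divide every cell's fluorescence by its side scatter and recalculate treated over untreated. Accept that adjustment if the control lands near one, and advance the candidates that still double.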